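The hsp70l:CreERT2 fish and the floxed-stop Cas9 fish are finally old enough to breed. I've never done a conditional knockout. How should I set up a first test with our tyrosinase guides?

Cross Cre males to floxed-stop Cas9 females, induce early, and score pigment loss at 2 to 3 dpf. Pigment appears from about 24 hpf and persists, so late induction can hide successful editing. Check first that your Cas9 promoter is active in pigment cells.

- Unless your guides are transgenic, inject 50 to 100 pg at the one-cell stage. Chemically modified guides last better while waiting for Cas9.
- Start with about 300 embryos, since only a quarter from heterozygous parents carry both transgenes.
- At 6 hpf, add 5 µM 4-hydroxytamoxifen, heat in a 38°C water bath for 30 to 45 minutes, then leave in drug overnight at 28.5°C in darkness. Leave out PTU.
- Keep untreated, heat-only and drug-only siblings to detect leak. Inject others with guides plus Cas9 protein, and another group with guides plus about 25 pg of Cre mRNA.

Expect patchy pigment loss, easiest to see in the eye. Photograph and genotype individuals, then sequence the target in about eight per group, because dark larvae can still carry edits.

If Cas9 protein fails, suspect the guides or injection. If protein works but Cre mRNA doesn't, suspect the Cas9 line. If only induction fails, check excision by PCR and try 10 µM drug with a longer shock. If excision stays low, many short pulses may help by replenishing CreERT2: from 24 hpf, thermocycle embryos singly in tubes of drug, 16 times through 25 minutes at 37°C and 45 at 28.5°C. Check survival and score by sequencing, since pigment is already forming. Persistent failure despite good excision suggests injected guides are decaying, which U6-driven guides would fix.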